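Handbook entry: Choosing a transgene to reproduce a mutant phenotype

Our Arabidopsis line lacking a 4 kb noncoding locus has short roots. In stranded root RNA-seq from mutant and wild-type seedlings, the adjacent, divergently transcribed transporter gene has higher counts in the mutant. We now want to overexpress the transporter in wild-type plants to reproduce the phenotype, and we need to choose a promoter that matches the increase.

1. Before choosing, plot uniquely mapped root reads by strand through both flanking genes in both genotypes. The deletion may have removed a transcript's terminator while sparing its promoter. RNA running onward would be counted as transporter expression yet might make no protein.

2. Locate actual wild-type starts and ends, including unannotated antisense RNAs, because these can enter even a divergent gene. Follow any that lose their ends, checking whether mutant coverage reaches background before the transporter.

3. Test strand-specific counts between genotypes in retained windows on each side of the deletion. Compare reads ÷ window kilobases ÷ millions of mapped reads with the transporter's gain in those units, to see whether the extension could supply it.

4. Confirm continuity by de novo assembly and strand-specific RT-PCR, since coverage alone cannot prove one molecule.

5. If the transcripts join, measure transporter protein before cloning, because overexpression could model an increase that never occurred. If adequate coverage shows no extension, match the promoter to the measured gain. This artifact's frequency is unknown, so check each allele.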